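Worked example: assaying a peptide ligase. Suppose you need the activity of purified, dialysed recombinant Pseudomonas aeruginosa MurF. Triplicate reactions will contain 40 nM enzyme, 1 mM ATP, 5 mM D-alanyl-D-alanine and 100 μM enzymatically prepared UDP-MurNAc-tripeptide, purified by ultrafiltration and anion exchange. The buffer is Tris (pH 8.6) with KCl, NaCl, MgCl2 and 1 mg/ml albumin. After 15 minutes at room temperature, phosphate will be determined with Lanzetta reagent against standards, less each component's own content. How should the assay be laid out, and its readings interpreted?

Each ligation releases one phosphate, so I first ask what else could supply it. Subtracting each component's own content covers existing phosphate, but would miss an ATPase acting once everything is mixed. Hydrolysis of 1% of the ATP would give 10 μM, enough to matter. However, 40 nM MurF is only about 2 μg/ml, so a 1% contaminant of similar size would need to turn over roughly 30 times per second to do that. This is unlikely after purification, and ultrafiltration and anion exchange should have removed the enzymes used to make the substrate. Substrate omission controls will show any remainder, including activity in the albumin.

I also consider the colour reaction, since acid slowly hydrolyses ATP and albumin can alter the dye response. The citrate step in the Lanzetta method suppresses colour from newly released phosphate, so fixed timing and standards in the same buffer should leave little error.

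Then I check substrate consumption. Over 15 minutes, 40 nM enzyme turning over once per second makes 36 μM phosphate. That is easily measured, but is already a third of the tripeptide, so I need earlier samples to establish whether the endpoint represents an initial rate.

I would run the triplicates as planned, alongside mixtures lacking enzyme, tripeptide or D-alanyl-D-alanine, a zero-time sample and phosphate standards in assay buffer. I would also sample at about 2, 5 and 10 minutes, add citrate at a fixed interval after the dye, and dilute samples as needed to stay within the standards. I expect the omission controls to sit near the blank, so net phosphate can be read one for one as UDP-MurNAc-pentapeptide formed. Within the linear range, net micromolar phosphate at 15 minutes divided by 0.6 gives turnovers per minute under these conditions. If it exceeds roughly 20 μM, I would use the early slope or less enzyme.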